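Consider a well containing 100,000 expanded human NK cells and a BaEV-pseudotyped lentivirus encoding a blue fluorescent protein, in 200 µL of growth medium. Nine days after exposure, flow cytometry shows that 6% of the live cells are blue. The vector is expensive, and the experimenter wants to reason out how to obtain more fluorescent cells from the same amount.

Raise the mixture's viscosity to 3 centipoise with methylcellulose for the 24-hour exposure. Each positive cell begins with a particle engaging a receptor. BaEV receptors are plentiful here, yet extra particles help only modestly, suggesting that productive contact is limiting. Thickening may prolong contact, although that remains unproven. The optimum is empirical, with gains of roughly fivefold or more that shrink in thicker mixtures. If viscometry at 37°C gives 3 centipoise at c%, conservation of polymer requires 200 × c / 3 microlitres of 3% stock within the 200 µL. Enhancers add nothing further.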